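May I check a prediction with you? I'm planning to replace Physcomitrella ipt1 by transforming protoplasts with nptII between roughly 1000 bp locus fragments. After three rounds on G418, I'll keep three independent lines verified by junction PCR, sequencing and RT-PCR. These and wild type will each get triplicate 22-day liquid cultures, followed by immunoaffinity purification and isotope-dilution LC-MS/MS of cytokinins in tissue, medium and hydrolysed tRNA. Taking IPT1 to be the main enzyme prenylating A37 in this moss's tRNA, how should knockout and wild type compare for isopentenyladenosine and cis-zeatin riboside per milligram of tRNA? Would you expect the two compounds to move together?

I picture a newly made tRNA in a knockout cell. Normally IPT1 would prenylate its A37, giving isopentenyladenosine, and some of those side chains would then be hydroxylated to give cis-zeatin riboside. Without the first step, the hydroxylation has no substrate.

Could the cell still hold tRNA modified before the knockout? After regeneration, three selection rounds and 22 days of culture, turnover and division will have diluted that to nothing measurable. Could it compensate? The moss has other IPTs, but if IPT1 is the main enzyme, they should leave only a small remainder. I also wonder about harvest stress, which can shift free cytokinins quickly. These modifications, though, are covalently held in long-lived tRNA, so a few minutes of handling cannot erase a large difference, and tRNA purification removes the free compounds.

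I therefore expect both compounds to fall together, steeply, per milligram of tRNA in all three lines, roughly tenfold or more and possibly to near the detection limit. Their percentage losses need not match exactly, since the residual pool may be hydroxylated to a different extent. Free cytokinins in tissue and medium need not follow, because they can have other sources.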